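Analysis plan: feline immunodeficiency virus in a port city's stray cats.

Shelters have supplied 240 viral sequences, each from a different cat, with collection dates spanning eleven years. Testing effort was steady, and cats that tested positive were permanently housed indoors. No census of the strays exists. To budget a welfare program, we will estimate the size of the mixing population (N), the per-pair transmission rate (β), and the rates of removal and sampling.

Removal and sampling rates will come from the birth-death SIR model in BEAST2 v2.1.3. Under default priors it estimates these well, but tends to inflate N roughly fivefold and shrink β roughly tenfold. Neither convergence nor a fixed topology protects against this. We will therefore also use approximate Bayesian computation (ABC) with a tree-shape kernel, which tends to recover N and β much better, although it is weaker on the other two rates.

1. We will infer a bifurcating maximum-likelihood tree, then root and time-scale it using collection dates.
2. At each proposed parameter set, we will simulate ten trees and randomly prune each to 240 tips.
3. All trees will be ladderized and have their branch lengths divided by their own mean.
4. Similarity K will be the sum, over every between-tree pair of internal nodes, of Δ = λ·exp(−d²/σ)·(1 + Δleft)(1 + Δright), starting with λ = 0.35 and σ = 2. The term d² totals the squared differences between corresponding child branch lengths. Δ is zero for tips or unlike child configurations.
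5. Each score will be normalized as K(A,B)/√[K(A,A)K(B,B)]. We will use the mean of the ten, k, so that one lucky tree cannot trap the chain.
6. Using uniform priors and symmetric proposals, we will accept moves with probability min(1, exp[2(k_new − k_old)/τ]).
7. The chain will run for 10,000 steps, with τ = 0.01 + 0.01·exp(−0.0025t) at step t. We will lower τ if scores barely vary.

We will then plot N against β and compare βN, which governs early growth. Similar products, with BEAST2 giving higher N and lower β, would match the bias.

Support for this pattern is narrow and varies between laboratories, so we will measure both pipelines' errors on simulated alignments like ours and apply no fixed correction. The model assumes homogeneous mixing, constant sampling, no transmission after sampling, and branching at transmission times. Territorial cats may violate the first assumption.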